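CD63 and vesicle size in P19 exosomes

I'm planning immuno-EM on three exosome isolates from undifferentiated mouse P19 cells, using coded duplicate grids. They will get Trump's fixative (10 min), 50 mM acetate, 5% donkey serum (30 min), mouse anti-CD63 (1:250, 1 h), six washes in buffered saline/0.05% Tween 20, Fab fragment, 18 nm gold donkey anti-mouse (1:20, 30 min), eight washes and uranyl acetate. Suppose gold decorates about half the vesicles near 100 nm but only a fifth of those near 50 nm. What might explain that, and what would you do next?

A 100 nm vesicle has four times the surface of a 50 nm one. With random labelling, half being positive implies roughly 0.7 gold particles per vesicle. A quarter of that would label about 16% of the small vesicles, close to your fifth. Equal CD63 density therefore explains the result.

Could the secondary simply be sticking? That would also scale with area, but donkey serum and repeated Tween washes make it unlikely to decorate half the vesicles, and P19 cells make no IgG for it to recognise.

Next, I would count gold per vesicle, subtract routine no-primary background, and compare counts per unit surface area across sizes in each isolate.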